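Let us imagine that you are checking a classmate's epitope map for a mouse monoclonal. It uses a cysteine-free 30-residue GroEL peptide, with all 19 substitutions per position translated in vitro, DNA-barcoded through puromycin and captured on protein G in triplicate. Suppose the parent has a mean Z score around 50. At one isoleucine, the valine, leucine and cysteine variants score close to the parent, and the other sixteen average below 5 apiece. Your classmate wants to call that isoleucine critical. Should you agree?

Agree, and call the position critical by the usual rule. You would have reason to object if the call rested on a low cysteine score, because in this assay adding one cysteine to a cysteine-free peptide can lower enrichment wherever it is placed. But look at which variants fail here. The cysteine variant is still enriched, so it contributes nothing to the evidence of loss.

Now go through the ordinary checks. Is the parent well above the threshold of 5? At around 50, it is. Do at least 12 of the 19 substitutions have a triplicate mean below 5? Sixteen do. Are they chemically varied? They include acidic, basic, polar, small and aromatic residues. One changed score could reflect probe quality, presentation or recovery, but such broad agreement is just what we ask for. A critical position can still tolerate a few replacements, so the three survivors do not weaken the call.

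You need no further controls or probe treatment to decide this. Tell your classmate to mark the isoleucine as critical.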